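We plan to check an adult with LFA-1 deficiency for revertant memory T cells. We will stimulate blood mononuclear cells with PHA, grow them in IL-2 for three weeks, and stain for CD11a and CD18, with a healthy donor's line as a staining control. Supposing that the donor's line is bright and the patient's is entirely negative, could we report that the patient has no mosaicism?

A failed stain is the obvious worry, and the bright donor line would rule it out. The harder problem is that three weeks of growth separate the sample from the measurement. A culture reports on the descendants of whatever divided, and says little about anything else.

Revertant memory cells in this disease can fail to proliferate with PHA or CD3/CD28, although their deficient neighbours respond normally. This is known from only a few patients, and may reflect terminal differentiation. A nondividing 2% becomes roughly 0.02% when the rest multiply 100-fold, so a mosaic patient could easily be reported as nonmosaic.

So no, because a negative line is what you should expect with or without reversion. Stain uncultured blood, and assess LFA-1 separately in naive and memory T cells. Include CD4, CD8 and γδ markers, since the lineage differs between patients. If you find positives, sort them and the negatives, and sequence both without trying to expand either.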